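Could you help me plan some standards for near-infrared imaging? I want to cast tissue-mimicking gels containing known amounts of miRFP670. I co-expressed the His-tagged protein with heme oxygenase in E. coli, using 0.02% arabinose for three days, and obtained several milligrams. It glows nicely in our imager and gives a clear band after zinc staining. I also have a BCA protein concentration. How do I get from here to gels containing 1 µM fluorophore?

Most people would dilute straight from the BCA value, counting one fluorophore per chain. However, BCA also counts chains that never received biliverdin, while the glow and the zinc band only show that some did. Strong induction can leave most chains empty, probably because protein synthesis outpaces pigment supply even over several days. Your standards could be severalfold too weak.

1. Submit the stock for denaturing intact-protein LC-MS. This works because your protein attaches biliverdin covalently. Look for the empty (apo) chain and a loaded (holo) form about 583 Da heavier.
2. Have the facility sum across the elution of both forms before deconvolution, since a narrow window could favor one. Calculate f = holo/(apo + holo), which assumes similar ionization.
3. If f is low, change induction first. Grow cultures at 0.02% and 0.002% arabinose, purify both and compare occupancy as well as yield. With smURFP, such a reduction can take loading from around a fifth of chains to a large majority. That guidance rests on thin evidence from a different protein, so let your own comparison decide.
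4. If you need fuller loading, use the weakly induced batch, since rescue of poorly loaded material is not established. Try the smURFP recipe of 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum, shaken at 37 °C for 24 hours. It may not help chains that are unable to attach pigment.
5. Remove serum and free biliverdin on nickel resin, then repeat the mass measurement and protein assay. Look for a smaller apo peak and more chromophore absorbance per unit of protein.
6. Cast the gels at a total chain concentration of 1 µM divided by the final f. If f were 0.8, you would need 1.25 µM protein.

Measure f again for every new batch, because it depends on how that batch was grown.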